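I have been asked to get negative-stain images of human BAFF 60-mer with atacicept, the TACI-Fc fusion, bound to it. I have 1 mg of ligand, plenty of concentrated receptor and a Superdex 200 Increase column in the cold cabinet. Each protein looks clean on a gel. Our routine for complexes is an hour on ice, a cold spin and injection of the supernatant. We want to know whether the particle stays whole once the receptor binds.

I need to think about where the complex will be after that spin. BAFF 60-mer with excess atacicept precipitates almost completely on ice, so our routine would have me inject free receptor and discard the sample. With a bivalent receptor and so many binding sites, I could easily blame permanent crosslinking. But this precipitate dissolves at room temperature into intact, coated particles. I must keep the pellet and warm it.

I will first chill and rewarm a small aliquot of the mixture. If it clouds and then clears, I will proceed as follows.

1. I will prepare both proteins in 20 mM HEPES pH 8.2, 130 mM NaCl.
2. I want 2.5 receptor dimers per BAFF subunit, so receptor mass is ligand mass × 2.5 × (receptor dimer molecular weight / ligand subunit molecular weight). My milligram needs 10–11 mg of atacicept, with final concentrations near 3 mg/ml ligand and 30 mg/ml receptor.
3. After an hour on ice, I will spin briefly at 4°C.
4. I will save the pellet and check the supernatant for BAFF before discarding it, since dilute mixtures may precipitate less completely.
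5. I will dissolve the pellet in the same buffer at room temperature and do any clarifying spin there too.
6. The 24 ml column, buffer and collector must all be at room temperature. I will run at 0.6 ml/min and collect the early peak, ahead of free receptor.
7. Keeping the fractions off ice, I will dilute to about 20 µg/ml and stain with 2% uranyl formate.

SDS-PAGE should show both proteins. A peak near the void could still be aggregates, so I also need grids of BAFF alone, expecting about 220 Å bare and 340 Å coated. The yield is not established, so I will measure my recovery. Only if warming fails will I try dilution, more receptor or a monovalent binder.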